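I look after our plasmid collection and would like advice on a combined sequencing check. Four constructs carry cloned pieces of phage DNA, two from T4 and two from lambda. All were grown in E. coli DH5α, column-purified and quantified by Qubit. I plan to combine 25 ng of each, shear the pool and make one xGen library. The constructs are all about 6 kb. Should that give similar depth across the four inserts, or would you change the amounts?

Keep the 25 ng of each and proceed with the library. Equal masses of similarly sized plasmids supply about equal copy numbers, so the inserts should have comparable depth.

I would change the amounts if you were adding native T4 genomic DNA. Its sugar-bearing hydroxymethylcytosines seem to cause a roughly threefold underestimate on Qubit. Because single-stranded ligation retains that material fairly well, it can take about two to three and a half times its allotted reads as a minor part of a pool. Heavy depletion is a feature of multiple displacement amplification instead.

Your T4 pieces were replicated as plasmids in DH5α, so they have the same kind of bases as your lambda pieces. The host adds only its usual sparse methylation, which gives no grounds for borrowing a correction meant for heavily glucosylated DNA.

After sequencing, calculate mean depth over each unique insert, leaving out any shared backbone because those reads cannot be assigned to one construct. Compare the four depths directly, expecting a ratio near 1:1:1:1.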